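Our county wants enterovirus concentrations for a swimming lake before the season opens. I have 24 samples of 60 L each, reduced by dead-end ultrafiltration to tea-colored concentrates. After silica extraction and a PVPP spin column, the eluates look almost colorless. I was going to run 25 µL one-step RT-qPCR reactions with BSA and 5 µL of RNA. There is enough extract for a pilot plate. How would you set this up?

Add T4 gene 32 protein (gp32) at a final 25 ng/µL, together with non-acetylated BSA at 400 ng/µL. Even pale eluates can hold enough humic material to hide viral RNA. BSA alone often changes little, while gp32 may improve the signal by tens of times or more, probably by aiding reverse transcription.

For forty reactions, put 2.5 µL of 10 mg/mL gp32 and 20 µL of 20 mg/mL BSA into the master mix. Keep your 5 µL of template, and give the standards the same mix.

Not every lab sees this gain, and the data are slim, so use your pilot to confirm it. Spike enterovirus RNA into water and your most inhibitory extracts, testing each protein, both, and neither in triplicate. Allowing for native virus, pick the formulation with the fewest dropouts and the least Ct lag behind water.

Then run a spiked control for all 24 samples. If one lags by more than about two cycles, dilute or reclean it and retest. Tell the county that any negative still lagging is inconclusive.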